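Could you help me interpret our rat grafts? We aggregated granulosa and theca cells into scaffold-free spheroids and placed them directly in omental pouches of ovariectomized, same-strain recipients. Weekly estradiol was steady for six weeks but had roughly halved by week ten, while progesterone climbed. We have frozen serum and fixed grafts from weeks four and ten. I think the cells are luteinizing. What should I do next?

Reporting luteinization from serum alone could miss accompanying cell loss, but your interpretation is the right starting point. The gel becomes a suspect when calcium alginate implants lose estradiol after about day 40-60 with flat progesterone. Only some labs see that, so such implants need weekly checks through day 90. Your spheroids have no gel, so proceed with the usual workup. Compare early and late grafts for luteal morphology, aromatase staining and surviving cell numbers. Enlarged, lipid-rich cells would support luteinization, while necrotic centers would suggest poor oxygen supply.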